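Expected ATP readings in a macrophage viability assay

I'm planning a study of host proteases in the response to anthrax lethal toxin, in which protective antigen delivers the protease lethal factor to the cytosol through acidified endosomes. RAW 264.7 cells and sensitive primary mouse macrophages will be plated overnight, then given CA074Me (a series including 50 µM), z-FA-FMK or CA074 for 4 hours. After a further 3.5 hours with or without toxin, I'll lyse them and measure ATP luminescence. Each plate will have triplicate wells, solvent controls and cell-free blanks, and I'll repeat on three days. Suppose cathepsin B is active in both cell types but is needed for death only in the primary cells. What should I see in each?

Because the inhibitors go on four hours before the toxin, they could in principle protect cells by stopping delivery or inhibiting lethal factor itself. The chemistry makes that unlikely. Lethal factor is a zinc metalloprotease, whereas these epoxide and fluoromethyl ketone compounds work by alkylating an active-site cysteine. Protective antigen is activated by furin, a serine protease, and none of the three is a typical weak base that would neutralise endosomes. Both cell types also use the same entry route and the same lethal factor, so a general block would tend to rescue both, and would not readily imitate protection confined to the primary cells.

On your supposition, you should see the following, after subtracting blanks and expressing each toxin reading relative to its matching treatment without toxin.

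With solvent alone, a cytolytic dose should bring ATP down to a small fraction of control in both cell types. Three and a half hours is enough for sensitive macrophages to lyse. Without toxin, ATP should stay near the solvent value at tolerated inhibitor concentrations.

In the primary macrophages, CA074Me should preserve ATP in a dose-dependent way, approaching the no-toxin value as cathepsin B is fully inhibited. The cell-permeable z-FA-FMK should also protect. CA074 crosses membranes poorly, so expect weaker protection or none, depending on how much is taken up by endocytosis.

In RAW 264.7 cells, ATP should still collapse with all three compounds at concentrations that just suffice to inhibit cathepsin B. The enzyme is being blocked, but these cells do not need it to die. Read the comparison across your whole series, since CA074Me also inhibits other cysteine proteases at 50 µM, and rescue appearing only at that dose would not indicate a cathepsin B requirement.

The expected signature is therefore rescue by the permeable inhibitors in primary cells, with continued killing of RAW 264.7 cells.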